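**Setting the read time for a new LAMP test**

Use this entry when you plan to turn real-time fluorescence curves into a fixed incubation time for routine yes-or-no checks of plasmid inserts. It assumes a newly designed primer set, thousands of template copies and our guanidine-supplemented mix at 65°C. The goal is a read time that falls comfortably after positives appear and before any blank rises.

1. Trim F1c and B1c together from their 5′ ends to 18, 16, 14 and 12 nt, preferably keeping each Tm above 45°C. Shorter stems often hasten positives or quiet blanks, widening a gap that moving the read time cannot.
2. Run every pair and the original for 90 minutes with replicate positives and four blanks, because the best length varies and some sets worsen.
3. Choose the fastest pair whose worst blank stays near baseline, since averages hide occasional false signals.
4. Set the read time last, because it depends on the primers. Place it safely after that pair's slowest positive.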